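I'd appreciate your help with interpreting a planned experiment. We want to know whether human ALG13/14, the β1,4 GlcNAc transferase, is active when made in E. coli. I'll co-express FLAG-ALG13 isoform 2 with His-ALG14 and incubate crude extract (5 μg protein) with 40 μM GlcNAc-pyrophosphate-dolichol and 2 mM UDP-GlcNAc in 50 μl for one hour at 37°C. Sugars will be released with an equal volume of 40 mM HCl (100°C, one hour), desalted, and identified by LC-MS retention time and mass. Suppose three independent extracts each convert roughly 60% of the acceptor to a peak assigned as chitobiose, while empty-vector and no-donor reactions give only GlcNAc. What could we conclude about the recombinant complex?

Mass establishes addition of a second N-acetylhexosamine but does not identify its linkage, so a bacterial enzyme could in principle produce a misleading isomer. That enzyme would have to convert about 1.2 nmol of the 2 nmol of acceptor, give a product that coelutes with chitobiose, and yet be undetectable in empty-vector extract. This combination is implausible. Nor is ALG13/14 likely to change linkage in a new host, because its active site sets the geometry of transfer.

Acid release could also distort the yield by cleaving the disaccharide. However, the final 20 mM HCl attacks the labile sugar-phosphate bond far faster than the bond between the sugars. Any small loss would lower apparent conversion, and the no-donor control shows that the workup does not create the product.

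The result would therefore show that co-expressed FLAG-ALG13 isoform 2 and His-ALG14 are active when made in E. coli, transferring GlcNAc from UDP-GlcNAc to form chitobiosyl-pyrophosphate-dolichol. The β1,4 assignment is reasonably supported by retention time and the enzyme's known specificity. The 60% conversion is an endpoint in crude extract, so it demonstrates substantial activity without giving an initial rate or the fraction of complex that is correctly folded.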